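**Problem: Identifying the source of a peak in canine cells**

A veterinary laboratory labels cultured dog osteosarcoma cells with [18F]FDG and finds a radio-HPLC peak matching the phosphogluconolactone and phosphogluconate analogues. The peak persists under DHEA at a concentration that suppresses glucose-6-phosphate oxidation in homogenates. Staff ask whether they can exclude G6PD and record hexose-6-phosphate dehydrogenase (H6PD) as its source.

**Action:** Silence each enzyme individually in living cells, check both proteins at roughly 72 hours, and relabel alongside a non-targeting control. Name a source only when its removal shrinks the peak. Also test DHEA on homogenates supplied with FDG-6-phosphate.

**Reason:** Blocking oxidation of the natural substrate does not tell you which way FDG metabolism will move. DHEA, like G6PDi-1, can boost uptake and enlarge a peak that falls with G6PD silencing and scarcely responds to H6PD silencing. Experience differs among laboratories, so your own controls must decide this for dog cells.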